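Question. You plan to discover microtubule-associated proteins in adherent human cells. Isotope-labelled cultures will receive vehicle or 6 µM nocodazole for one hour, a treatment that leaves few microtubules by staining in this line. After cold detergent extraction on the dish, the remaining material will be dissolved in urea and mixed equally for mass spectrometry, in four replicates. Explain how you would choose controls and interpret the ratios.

Model answer. Incomplete depolymerisation is the obvious concern, but the staining shows that the treatment is adequate.

The harder problem is that one number covers several sources. A signal that cannot distinguish them overstates the intended one, and a control removes only what it reproduces. For example, qPCR can make a transgene look widely expressed in the thymus, possibly because noncoding RNA from the opposite strand gives the same product as the message.

Here the sources are microtubules, nuclei and other insoluble structures. Vehicle cannot reproduce anything that the drug drives onto the nuclei, so such recruitment hides or reverses a loss from microtubules. Dynein, dynactin, BICD2 and LIS1 all increase while tubulin decreases, probably through recruitment to the nuclear envelope. A simple reading would exclude a microtubule motor from the list of binders.

I would validate the experiment by depletion of tubulin and EML4 or MAP4, and would never use dynein for validation or scaling. I would rank proteins by normalised log2(drug/vehicle), treating each ratio as net redistribution. Negative values suggest microtubule association. Positive values suggest relocation, especially when members of a complex move together, and neither these nor values near zero exclude binding. Finally, I would image candidates under both treatments, before and after extraction, examining the nuclear rim first for those that rose.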